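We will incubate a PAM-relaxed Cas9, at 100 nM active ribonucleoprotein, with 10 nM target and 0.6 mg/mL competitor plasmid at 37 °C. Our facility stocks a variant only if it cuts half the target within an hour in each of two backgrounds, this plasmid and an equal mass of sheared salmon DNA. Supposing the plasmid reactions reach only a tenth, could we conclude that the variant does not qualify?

A partly dead preparation is no concern, since the dose counts active enzyme.

You would be judging two backgrounds from one. That misleads when materials of equal weight tie up different shares of a scarce reagent and the verdict depends on the untested one. Sheared genomic DNA can indeed inhibit Cas9 far more than plasmid, lowering the wild-type plateau and silencing relaxed variants, so a pass in plasmid would not transfer.

Your rule, however, requires two passes. No salmon DNA result could undo a failure in plasmid, so the conclusion would stand. Proceed as drafted:

1. Premix target and plasmid, then add ribonucleoprotein.
2. Quench at one hour and measure the fraction of total target cut.
3. If it is about a tenth, reject the variant.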